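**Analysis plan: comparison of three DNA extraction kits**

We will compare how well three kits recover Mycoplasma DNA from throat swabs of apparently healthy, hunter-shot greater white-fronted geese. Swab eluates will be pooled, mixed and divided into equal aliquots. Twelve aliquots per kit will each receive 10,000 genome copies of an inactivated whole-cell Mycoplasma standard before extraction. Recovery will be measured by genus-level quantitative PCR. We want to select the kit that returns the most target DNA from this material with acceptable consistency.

The choice of swab site matters when the aim is to find natural carriers. In hunted white-fronted and taiga bean geese, throat swabs miss nearly all the carriers detected at the cloaca, so a carriage survey would need cloacal swabs. Here, a known amount of target is added to each test aliquot, and the outcome is the fraction recovered. Throat swabs are suitable for that purpose, and the analysis will follow the usual steps.

1. Assign aliquots to kits at random, and spread each kit's extractions over three days so that kit is not confounded with day.
2. For each kit on each day, also extract one unspiked aliquot and one reagent blank. These will reveal any background target in the pool and any contamination.
3. Use the same input and elution volumes throughout. Run each extract in triplicate with the genus-specific 16S rRNA assay, alongside a standard curve and no-template controls.
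4. Check for inhibition with an internal amplification control. Repeat runs with failed positive or no-template controls, and record inhibition as part of a kit's performance.
5. Average the triplicates to give one value per extraction. Multiply genome copies per microlitre by the elution volume to obtain total copies recovered.
6. Calculate percentage recovery as 100 × (copies in the spiked extract − copies in the matching unspiked extract) ÷ 10,000.
7. Fit a linear model of recovery with kit and day as factors, and inspect the residuals. Report differences between kits with Tukey-adjusted 95% confidence intervals, together with each kit's coefficient of variation.

We will proceed with the throat swab pool as planned and adopt the kit with the highest mean recovery among those with a coefficient of variation below 25%. If the leading kits cannot be distinguished, we will choose the cheaper one.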